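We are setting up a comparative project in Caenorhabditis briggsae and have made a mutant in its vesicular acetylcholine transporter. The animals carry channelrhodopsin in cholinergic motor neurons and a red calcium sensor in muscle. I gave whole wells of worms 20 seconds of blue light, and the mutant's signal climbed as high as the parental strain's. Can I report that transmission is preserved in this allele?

Not yet. In C. elegans, severe loading defects can leave the peak normal, probably because muscle becomes more excitable, and appear instead as earlier fatigue. Illuminate for about 120 seconds, subtract the blue-light offset, and calculate N(t) = ΔF(t)/ΔF(peak), where ΔF is the change from baseline. Average N(t) over a late window, initially 90–120 seconds, in at least three independent replicates. A lower value than the parent's suggests impaired transmission. This score is unvalidated and your species may differ in timing, so settle the window using a known release mutant first.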